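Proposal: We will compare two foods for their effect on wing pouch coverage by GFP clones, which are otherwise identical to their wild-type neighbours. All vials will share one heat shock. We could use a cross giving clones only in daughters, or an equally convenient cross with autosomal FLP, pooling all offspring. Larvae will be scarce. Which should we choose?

Review: Variation between induction batches would be the usual objection, but you have only one batch. Pooling does leave the composition of each group uncontrolled, which distorts comparisons whenever the constituents read differently. A replication origin, for example, can seem stronger just because the assay samples closer to its signal peak.

In wing discs, that danger arises with Minute losers. They cover less pouch in males, even with autosomal FLP and without detectably more border death, so their coverage must be compared within one sex. Your clones, however, are neutral, and neutral clones show no such sex difference.

Choose the second cross, which gives about twice as many usable larvae. Pool sons and daughters, divide GFP area by pouch area, and compare the foods directly.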